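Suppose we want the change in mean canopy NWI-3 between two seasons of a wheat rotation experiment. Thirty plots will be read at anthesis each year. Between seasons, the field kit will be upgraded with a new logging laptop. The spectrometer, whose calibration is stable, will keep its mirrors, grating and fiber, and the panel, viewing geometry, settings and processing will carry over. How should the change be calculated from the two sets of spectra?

A hasty analysis would declare the seasons confounded by the upgrade and discard a valid comparison. Following how each value arises shows why.

Canopy light passes through the fiber and optics to the detector, and processing against the panel turns the signal into reflectance R. The index is N = (R970 − R880)/(R970 + R880). Write a reading as

N = T + b + e,

where T is the canopy's value, b is the setup's offset and e is random error. Averaging and subtracting seasons gives

mean N₂ − mean N₁ = (mean T₂ − mean T₁) + (b₂ − b₁) + error.

The term b₂ − b₁ matters when setups differ. Two configurations of one model with different mirrors and gratings give offset wheat NWI-3, as reported in passing, and a panel cannot be trusted to cancel this. Changing optics therefore calls for simultaneous readings of shared plots, with any correction verified on others.

Here the laptop only logs the data. Everything that determines reflectance is unchanged and stable, so b₂ = b₁ and the term vanishes. Subtract each plot's first value from its second, and report the mean change with its usual confidence interval, without correction.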